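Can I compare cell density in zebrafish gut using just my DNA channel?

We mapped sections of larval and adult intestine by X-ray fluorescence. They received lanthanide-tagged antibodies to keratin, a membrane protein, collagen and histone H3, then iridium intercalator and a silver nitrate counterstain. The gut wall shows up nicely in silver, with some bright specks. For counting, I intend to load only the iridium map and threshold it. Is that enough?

Best answer: An elemental map records a metal wherever it sits, whether or not it is bound to its intended target. Silver nitrate added after an iridium intercalator can create flakes of both metals, even at 10 µM. Your specks may therefore be counted as nuclei whichever files you load. A clear gut wall is no reassurance, since silver still stains cells when flakes form.

Overlay the two maps and look for shared specks. Then calculate Pearson correlations between per-cell mean intensities. Iridium should track histone H3, while a positive correlation with silver should send you back to those cells in the images.

If the specks are shared, stain fresh sections without silver. After the antibodies, wash twice in Tris-buffered saline, apply intercalator for ten minutes, wash in the buffer for five minutes, dip in doubly distilled water and dry overnight at room temperature.

To define the wall, rescale your keratin, membrane and collagen maps from zero to one between their own 0.5th and 99.5th percentiles. Clip them and average those that stained well.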